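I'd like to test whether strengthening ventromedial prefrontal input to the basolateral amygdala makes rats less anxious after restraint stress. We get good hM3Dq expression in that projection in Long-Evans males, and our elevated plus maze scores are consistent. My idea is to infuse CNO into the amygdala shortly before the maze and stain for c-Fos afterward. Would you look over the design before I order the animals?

Hold the order until you know which way CNO moves this synapse. Terminal hM3Dq can depress release, and in slices I would tentatively expect your input to lose about a third of its strength. That expectation has little evidence behind it, labs get differing results, and c-Fos cannot settle it because it does not measure release.

Inject pilot rats with channelrhodopsin, with or without hM3Dq, and wait six weeks. In amygdala slices free of prefrontal cell bodies, hold neurons at −70 mV in picrotoxin. Evoke currents near 100 pA with paired flashes, 50 ms apart, every 30 seconds. Collect five stable minutes, wash in 10 μM CNO, and average the closing five minutes.

Calculate 100 × (CNO − baseline)/baseline and apply a two-sided test. A smaller first response with a larger second-to-first ratio points to reduced release. Controls should show neither change.

If transmission increases, run the maze with receptor crossed against drug, and track locomotion. Otherwise, consider optogenetic terminal stimulation or exciting retrogradely targeted cell bodies. Either needs validation and may recruit collaterals.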